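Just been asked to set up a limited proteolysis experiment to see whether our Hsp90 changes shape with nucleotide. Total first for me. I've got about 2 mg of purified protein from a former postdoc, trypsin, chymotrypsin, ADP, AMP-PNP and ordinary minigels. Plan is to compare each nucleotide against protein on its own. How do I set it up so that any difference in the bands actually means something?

Find a protease dose that partly digests the protein alone, then compare all conditions side by side at that dose. At 3 µg per lane, you have plenty.

1. Thaw one aliquot, spin for ten minutes and check that it runs as one band. Read its 260/280 against the storage buffer, expecting about 0.6. Hsp90 binds nucleotide weakly, so carryover is unlikely, but a ratio near 1 suggests nucleotide or nucleic acid that could mask a difference. If so, dialyse and recheck. Dilute to 0.3 mg/mL in 40 mM HEPES pH 7.5, 150 mM KCl and 5 mM MgCl2. If the stock contains protease inhibitors or added nucleotide, desalt it first.

2. Pilot each protease at 1:1000, 1:300, 1:100 and 1:30 by weight for 20 minutes at 25 °C. Choose the dose that leaves about half the full-length band.

3. Split one master mix into no nucleotide, 2 mM ADP and 2 mM AMP-PNP. Neutralise the nucleotide stocks and add equimolar magnesium with them, since pH shifts alter digestion.

4. Preincubate everything for an hour, at 30 °C for yeast Hsp90 or 37 °C for human or bacterial, because closure is slow. Return to 25 °C.

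5. Take a zero sample, add freshly diluted protease with staggered starts, and sample at 2, 5, 10, 20 and 40 minutes.

6. Stop each sample with 2 mM PMSF, add hot SDS buffer and boil immediately. Proteases can keep cutting as SDS unfolds their substrate, creating false differences.

7. Run matching times side by side on a 12% or gradient gel and stain with Coomassie. Include protease alone and Hsp90 incubated without protease.

The key control is digesting an unrelated protein, such as casein, with and without each nucleotide. If that is unchanged, the protease itself is unaffected. Trust differences that repeat on three days, especially new or protected fragments seen with both proteases.

Expect AMP-PNP to have the larger effect, though binding can protect a site locally without closing the dimer. Human Hsp90 closes poorly, so if nothing changes, check for radicicol-sensitive ATPase activity before concluding anything about an inherited prep.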